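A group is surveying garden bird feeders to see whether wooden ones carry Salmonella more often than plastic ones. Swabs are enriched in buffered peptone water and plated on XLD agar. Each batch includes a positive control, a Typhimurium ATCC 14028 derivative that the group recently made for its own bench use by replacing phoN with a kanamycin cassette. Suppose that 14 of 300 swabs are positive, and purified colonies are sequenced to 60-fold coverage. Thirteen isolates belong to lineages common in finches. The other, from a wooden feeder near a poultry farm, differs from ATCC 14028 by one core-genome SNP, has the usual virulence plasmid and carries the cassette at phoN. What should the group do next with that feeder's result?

Thirteen isolates belong to finch lineages, which is what I would expect on garden feeders. The fourteenth is one core-genome SNP from ATCC 14028, the parent of the positive control included in every batch. It also comes from near a poultry farm, so a real environmental source deserves a moment's thought.

A close SNP match alone would leave some room for that, because core-genome comparisons measure relatedness and do not show where a bacterium entered a sample. The virulence plasmid does not help either, since both the control and many wild Typhimurium strains carry it. But this isolate has the kanamycin cassette at phoN, a modification the group recently made for its own bench use. A farm strain would have no plausible way to combine that engineered replacement with an almost identical background.

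The single SNP is compatible with ordinary subculture or a calling error. Stray control reads are a poor explanation, because purified colonies at 60-fold coverage gave the control's genome rather than a trace of it. Escape from the laboratory to the feeder is conceivable, but it needs several unlikely steps, whereas transfer into an enrichment broth needs only one droplet and a few cells.

This does not discredit the other thirteen, whose lineages differ from the control. Nor does it show that the feeder was clean, since the control could have outgrown a genuine strain during enrichment. The swab simply cannot answer the question.

The group should record this result as contamination by its positive control and exclude it from the comparison of wood and plastic, leaving 13 positives among 299 interpretable swabs and reporting the exclusion. I would take two precautions, reviewing that batch's handling to find where the control could have crossed over, and swabbing the feeder again with the control processed separately, recording that as a later sample. I see no reason to investigate the farm or sequence further. I am as close to certain as I reasonably can be that this isolate is their own strain.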